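Activity staining is meant to reveal every working hydrogenase complex on a gel. Under an anaerobic chamber's dilute hydrogen, however, even a major complex can remain blank, probably because it needs more gas than its neighbours. Any test run under conditions that only some responders can meet will make the others appear incapable.

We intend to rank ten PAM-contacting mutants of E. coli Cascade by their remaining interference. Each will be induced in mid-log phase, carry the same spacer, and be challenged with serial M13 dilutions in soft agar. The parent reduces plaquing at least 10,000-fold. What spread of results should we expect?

A wide range for the strongest sample does not guarantee resolution among the weakest, which may all fall short of the threshold. Here, preventing plaques is the demanding condition, and weak mutants are the blank bands. Expect that some may tie with the no-spacer strain, falsely suggesting complete loss.

Plaques can miss interference that still cuts transformation about tenfold, although the parent's plasmid effect is only about 100-fold. Evidence is sparse, but unlike the gel, this calls for another assay.

1. Induce with 1 mM each of IPTG and arabinose for lac and ara promoters, then make cells competent.
2. Electroporate about 10 ng each of target, escape-mutant and empty plasmids into three independent batches.
3. Confirm that escape and empty transform alike.
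4. Rank by log10(empty/target efficiency), less the no-spacer value, treating every reproducible reduction as activity.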